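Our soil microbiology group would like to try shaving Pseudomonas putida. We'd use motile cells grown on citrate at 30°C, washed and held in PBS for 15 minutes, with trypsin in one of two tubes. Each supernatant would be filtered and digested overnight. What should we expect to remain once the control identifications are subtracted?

Subtraction removes only the background that your control reveals. With living cells, the treatment itself may change what escapes into the liquid or what gets through processing, so some background can be visible in the treated tube alone.

You should get exposed proteins, and perhaps cytoplasmic ones from lysis, but you may also get soluble exports. In Salmonella, FlgM can appear only after shaving, despite overnight digestion of the control, and the reason hasn't been established. Your organism also has flagellar export, which makes this a suspicion worth checking, though I can't predict which proteins would be affected. If it happens, your remainder will overstate the surface proteome.

Don't take presence only with trypsin as proof that a protein sits on the surface. Annotate both full lists as surface-anchored, secreted or cytoplasmic before subtracting. Then see whether known soluble exports are confined to the shaved tube, and whether they rise and fall with ribosomal proteins and elongation factor Tu. Exports that are trypsin-only without following those lysis markers would support the suspicion. Describe them as showing protease-dependent recovery.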